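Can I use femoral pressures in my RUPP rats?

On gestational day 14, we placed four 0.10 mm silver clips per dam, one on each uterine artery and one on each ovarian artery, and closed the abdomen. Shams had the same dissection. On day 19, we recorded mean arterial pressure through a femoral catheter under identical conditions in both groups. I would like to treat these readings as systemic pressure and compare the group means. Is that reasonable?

Best answer: Yes. Femoral readings become misleading when RUPP includes the customary 0.20–0.23 mm aortic clip. That clip is almost occlusive when applied, removing something like 85% of distal flow, and the femoral artery lies downstream of it. Your four clips are all on uterine and ovarian arteries, so the route from the heart to your catheter remains open and there is no aortic gap to calibrate. Take one mean pressure per dam, compare the groups as usual, for example with Welch's t test, and report the difference with its confidence interval.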